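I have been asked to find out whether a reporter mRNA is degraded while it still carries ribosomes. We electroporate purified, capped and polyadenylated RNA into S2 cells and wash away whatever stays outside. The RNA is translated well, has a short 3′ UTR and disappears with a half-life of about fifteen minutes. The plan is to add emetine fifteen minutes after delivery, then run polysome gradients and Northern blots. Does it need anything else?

My first concern is whether intact RNA will swamp the fragments. That happens when a gene keeps supplying new transcripts as the old ones decay. In that case I would give actinomycin D for about one half-life before emetine, so that existing molecules could enter decay without being replaced.

But this reporter arrives as a single dose of RNA, and the cells have no template for making more. By fifteen minutes, roughly half will be gone with nothing replacing it. A transcription inhibitor would have no reporter synthesis to stop, so the plan can stand.

I will add emetine to 100 µg/mL, harvest ten minutes later and lyse in hypotonic buffer with 0.2% Triton X-100. The cleared extract goes on a 15–40% sucrose gradient, and I will probe the fractions separately for the two ends of the coding region. Shortened RNA in the polysomes that reacts only with the 3′ probe would support 5′ to 3′ decay behind ribosomes. A harringtonine runoff sample will test whether its sedimentation depends on translation.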